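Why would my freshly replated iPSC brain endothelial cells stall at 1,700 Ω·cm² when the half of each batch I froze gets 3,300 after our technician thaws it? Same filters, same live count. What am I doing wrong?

My best bet is that your technician adds ROCK inhibitor at thawing and you replate without it. Y-27632 improves attachment and spreading, which live counts don't predict. Fresh cells benefit too, and omitting it can halve TEER even in a confluent sheet.

1. Compare recipes, then use 10 µM Y-27632 for the first 24 hours only, whether the cells are fresh or thawed. Check that retinoic acid and bFGF match too.
2. If the media match, suspect handling. Pipette gently and seed your fresh half before freezing the rest, so it doesn't wait in suspension.
3. If you each take your own readings, measure the same inserts together, matching temperature, blank and time since seeding.

Next batch, both plate fresh cells with and without inhibitor, comparing coverage the next morning and TEER daily. That separates reagent from operator. If frozen cells still win, freeze whole batches routinely.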